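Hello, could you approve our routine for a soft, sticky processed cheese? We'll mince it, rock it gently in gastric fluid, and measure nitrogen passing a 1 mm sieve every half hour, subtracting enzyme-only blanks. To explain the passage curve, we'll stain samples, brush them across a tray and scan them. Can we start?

Nitrogen from the pepsin would be my first concern, but your blanks already cover it.

I would hold off because of the handling, which is rougher before the measurement than during the process being studied. Weak attachments can survive a mild process and govern its outcome, yet vanish during sample preparation. Your brush may break up cheese clusters that rocking leaves whole. The scans would then overpredict passage, and you could mistake clusters loosening late in the run for further proteolysis.

Clumping probably explains why sticky pH 3 whey mince lingers on a sieve that passes equally fine pH 5 mince. Cheese may differ, so run a pilot in which you image the digest untouched first. Give each time point separate sieving and imaging tubes. Ease the imaging sample into a wide dish and photograph it immediately, with no stain or brush, keeping watershed splitting off. Then disperse it and repeat. An intact area-weighted median diameter that exceeds the dispersed one, beyond replicate scatter, would suggest clumping.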